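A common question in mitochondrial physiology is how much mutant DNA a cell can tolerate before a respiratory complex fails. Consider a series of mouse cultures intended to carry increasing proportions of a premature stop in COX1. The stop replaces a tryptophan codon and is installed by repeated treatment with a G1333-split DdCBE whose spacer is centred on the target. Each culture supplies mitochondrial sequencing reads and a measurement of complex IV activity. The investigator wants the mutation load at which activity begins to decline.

A threshold can be estimated only if the series reaches high mutation loads without accumulating other damage. Both conditions depend on the editor's construction.

The range depends on orientation. The general rule is that G1333-C goes on the TALE recognizing the strand opposite the target cytosine. A tryptophan stop in COX1 edits the noncoding, heavy strand. The light-strand TALE therefore carries G1333-C, and the heavy-strand TALE carries G1333-N. An arbitrary assignment may favour the wrong strand, leaving every culture below the threshold. Because the rule has been established only narrowly, the reciprocal pair should be sequenced alongside it a week after transfection.

Interpretation depends on precision. Repeated treatment can add unintended mutations along with the stop, making the threshold appear too low. For each culture, divide the mean non-target C-to-T frequency by that of untreated cells. A high ratio calls for weaker expression, obtained with a hammerhead ribozyme ahead of the polyadenylation signal, T2A linkage of the monomers, or both. The combination can reach background but may slow the intended editing, so plot activity against measured heteroplasmy.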